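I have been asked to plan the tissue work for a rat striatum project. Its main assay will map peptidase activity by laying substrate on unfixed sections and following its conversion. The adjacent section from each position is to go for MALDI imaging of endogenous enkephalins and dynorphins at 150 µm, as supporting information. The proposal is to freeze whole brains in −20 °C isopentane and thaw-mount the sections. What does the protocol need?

I should freeze these brains as proposed. My usual concern would be intact peptide signal: in rat brain prepared this way, many neuropeptides give a half to a sixth of what they give when the fresh brain is first heated to 95 °C, with cleavage after death the likeliest reason. If those maps were the main product, I would heat.

But the main assay here needs working enzymes in the very next section. Heating to 95 °C irreversibly denatures most enzymes, so it would destroy what we are setting out to measure. Freezing only suspends their activity, and that is just what this project requires.

I will remove each brain quickly, start freezing at the same delay for every animal, aiming for one minute after decapitation, and store it at −80 °C. Then I will cut adjacent pairs of 12 µm sections and thaw-mount them on separate slides, recording the order so that the images can be aligned.

The activity slide will go straight to its substrate incubation, with no solvent treatment. For the imaging slide, a reasonable preparation is 35 seconds in 45 mL of chloroform, followed by 25 mg/mL 2,5-dihydroxybenzoic acid in 50% acetonitrile with 0.2% trifluoroacetic acid. I will acquire at 150 µm and overlay each image on its neighboring activity map.

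Many intact peptides can still be mapped from such tissue, which is enough for supporting images. I will report fragment-to-parent ratios with them, for instance dynorphin A(2–8) over A(1–8) wherever both are measurable. Where a peptide gives no signal, I will write "not detected" and draw no conclusion about its absence.

The protocol goes ahead with freezing alone.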